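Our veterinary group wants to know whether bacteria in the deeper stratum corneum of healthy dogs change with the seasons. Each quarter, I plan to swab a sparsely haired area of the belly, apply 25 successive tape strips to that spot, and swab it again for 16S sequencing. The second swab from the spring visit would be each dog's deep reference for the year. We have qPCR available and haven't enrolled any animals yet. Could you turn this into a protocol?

The detail that stands out is that a whole year's comparisons depend on a swab taken after 25 strips. On healthy human upper buttock skin, about 15 can leave bacterial DNA undetectable, because most of what a swab recovers comes from the layers removed. Even there, data are sparse and findings vary by lab. For canine belly skin this is a risk to test, and the human counts shouldn't be assumed to apply.

1. Begin with three to five dogs. Mark separate 2 cm² patches for 0, 5, 10, 15 and 25 strips, within your welfare approval, and stop early if the skin glistens. Use the tape and technique you intend to use all year.
2. Sample each patch with a swab soaked in buffer, rubbing firmly back and forth about 50 times if the dog tolerates it. Keep that effort constant.
3. Measure 16S copies by qPCR, including unused swabs, unused tape and extraction blanks. Getting sequence reads isn't enough, because blanks can produce reads too.
4. Take the highest strip count that reliably exceeds the blanks as your first choice for deep sampling. If 25 passes, you can keep it. If only 5 passes, use 5 and describe the samples accordingly. Your question doesn't require a wound, so there is no reason to strip further.
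5. At each seasonal visit, use one intact patch and a different patch stripped to the chosen count. Swabbing a spot before stripping it could alter the deeper sample.
6. Allow for small yields, which may require pre-amplification, and carry blanks through every batch.
7. Compare later samples with the same dog's spring surface and deep references, leaving out of the composition analysis any that fall to background.

Run the pilot before spring, and let its qPCR results set the strip count.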